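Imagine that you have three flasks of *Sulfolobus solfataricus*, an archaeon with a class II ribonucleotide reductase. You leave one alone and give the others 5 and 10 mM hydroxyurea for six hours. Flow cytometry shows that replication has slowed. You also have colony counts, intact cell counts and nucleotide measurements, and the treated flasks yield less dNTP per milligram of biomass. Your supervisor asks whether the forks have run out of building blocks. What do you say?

Start with supply and demand. Hydroxyurea can spare this reductase, so if forks slow while production continues, you should expect leftovers.

Why are your numbers low, then? Dead cells lose their nucleotides but still weigh something. Look at your colony counts, and give most weight to the gentlest dose that slows replication.

Now add up the four NTPs and ask whether that sum tracks intact cell number. If so, calculate each dNTP over that sum, and divide treated by untreated. If not, compare dNTPs per intact cell, because rising NTPs can also fake a shortage.

Relative to NTPs, expect roughly two to three times as much dATP, dGTP and dTTP, while dCTP may drop by up to half. That pattern argues against general starvation, although low dCTP might affect fork speed. Report absolute amounts too, and look for a pileup in early S phase.

These sizes rest on thin evidence, reduced consumption is an untested explanation, and other labs' findings are mixed. Check all four dNTPs in your own flasks.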